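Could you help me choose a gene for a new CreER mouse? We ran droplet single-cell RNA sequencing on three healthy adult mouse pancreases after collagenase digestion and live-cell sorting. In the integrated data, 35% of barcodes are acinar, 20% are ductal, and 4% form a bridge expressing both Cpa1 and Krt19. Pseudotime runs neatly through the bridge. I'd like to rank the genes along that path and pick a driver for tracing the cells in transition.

Data like yours begin with pulling apart an epithelium in which acinar cells are joined to the terminal duct cells. Some pairs hold, pass the sorter and share a barcode. Pseudotime will place them midway between their parents, even if nothing is in transition. Estimated doublet rates in such preparations can be near 30%, while the vendor's figure covers only accidental co-capture. Settle this before ordering a mouse.

1. Undo the integration and cluster each pancreas alone. Score cell cycle and retain proliferating groups marked by genes like Mki67.
2. Compare the bridge with both parents. Higher UMI and gene counts are one warning, and having no markers of its own is a second.
3. Run DoubletFinder with 20% expected doublets and pN = 0.25, sweeping pK for each sample. Calls concentrated in the bridge are the third warning.
4. Compute a synthetic profile as (acinar mean + ductal mean) / 2 from normalized expression. A correlation of at least 0.99 with the bridge's mean is the fourth. Confirm that either parent alone fits less well.
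5. Given all four warnings, drop the bridge and document it as putative doublets. Retain it if it has singlet-level counts or distinctive genes.
6. Calculate the implied overall rate from the bridge and parent fractions: 0.04 / (2 × 0.35 × 0.20), or about 29%. This assumes random pairing and runs high with preferential attachment or a large bridge. If any sample gives an extreme value, review dissociation, ambient acinar RNA and whether real cells are mixed in.
7. Combine the cleaned samples and screen again at 10% for smaller doublet clusters. Check the bridge against other dissociation protocols and existing lineage tracing.

Rerun pseudotime and rank genes only if a bridge remains. A cluster of pairs offers no specific driver, because its genes would label ordinary acinar or duct cells. This screen is computational and its thresholds are provisional, so rare transitional cells may still exist. Before building the line, use in situ staining with a membrane marker to find your candidate and both programs in the same cell.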